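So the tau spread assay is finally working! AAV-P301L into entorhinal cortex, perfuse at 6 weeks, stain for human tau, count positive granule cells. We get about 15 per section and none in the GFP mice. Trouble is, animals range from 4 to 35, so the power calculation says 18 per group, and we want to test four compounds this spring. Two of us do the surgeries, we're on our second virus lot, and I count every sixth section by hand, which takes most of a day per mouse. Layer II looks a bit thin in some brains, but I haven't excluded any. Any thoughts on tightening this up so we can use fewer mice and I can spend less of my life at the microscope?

First check that you're counting tau transfer. Thin layer II suggests toxicity, and dying terminals may release vector that transduces granule cells. GFP mice can't exclude this because their axons stay intact, and a merely neuroprotective compound could look like a spread blocker. The mechanism isn't proven, so test it before spring:

- Plot granule cell counts against layer II survival (NeuN, injected over opposite side). Keep the thin brains, and exclude only missed injections, blind and by preset rules.
- Run RNAscope for the transgene. RNA in tau-positive granule cells means they're making it themselves.
- Pilot a threefold lower dose, and GFP plus tau vector against GFP alone at matched total particles. If granule cells label only with degeneration, suspect vector release and consider a vector-free model.

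If the assay holds up, plot counts against entorhinal human tau, marking lot and surgeon. If counts track expression, use it as a covariate and rerun the power calculation. Cutting residual SD by 30% roughly halves the mice needed. Check whether compounds change expression or survival. Reserve one lot for spring, titre both side by side, match coordinates and infusion rate (about 100 nl/min), and randomise within surgeon and day.

For counting, scan the slides and train QuPath or Cellpose to find tau-positive cells within the granule layer. Validate it against about ten hand-counted brains spanning your range. Also recalculate your existing data using every twelfth section, and if the estimates barely move, you can halve the work.

Finally, run all four compounds against one shared vehicle group, about twice the size of each treatment group. If numbers remain too high, screen for large effects first and confirm hits in a fresh cohort.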